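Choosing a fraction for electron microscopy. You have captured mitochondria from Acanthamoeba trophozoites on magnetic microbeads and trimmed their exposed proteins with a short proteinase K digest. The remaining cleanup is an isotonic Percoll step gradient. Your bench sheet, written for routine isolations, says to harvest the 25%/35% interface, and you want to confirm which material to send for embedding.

Expect the main band one step lower, at 35%/50%. Following the bench sheet could leave most of your mitochondria in the tube. Digestion removes little mass, but it probably detaches light fragments of other organelles that were buoying the mitochondria up. Losing beads should not lift the band, since untreated mitochondria reach the same interface with or without them.

1. Chill the digest, add PMSF to 0.5 mM, and wash in cold buffer containing inhibitors.
2. Layer 2 mL of 50%, 2 mL of 35% and 4 mL of 25% Percoll, all in 0.28 M sucrose buffer. Prepare a second tube for undigested mitochondria.
3. Spin in swinging buckets at about 42,000 g for 60 minutes at 4 °C.
4. Withdraw about 2 mL at 35%/50% through the tube wall, and save the upper interface separately.
5. Assay both for mitochondrial and contaminant markers before choosing what to embed.

Depth alone establishes neither damage nor purity, so inspect both membranes in the micrographs. The evidence is limited to one strain, and your paired tubes should decide the harvest.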